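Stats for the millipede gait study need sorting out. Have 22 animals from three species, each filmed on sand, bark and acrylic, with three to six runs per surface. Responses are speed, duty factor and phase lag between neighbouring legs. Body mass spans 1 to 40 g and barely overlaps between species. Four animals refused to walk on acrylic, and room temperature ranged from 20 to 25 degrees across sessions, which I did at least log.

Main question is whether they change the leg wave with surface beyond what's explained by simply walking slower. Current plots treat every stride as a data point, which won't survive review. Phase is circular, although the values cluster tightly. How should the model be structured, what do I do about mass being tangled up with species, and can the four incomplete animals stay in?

Use a linear mixed model on run means with speed as a covariate, centre mass within species, and keep all 22 animals. In R with lmerTest, I'd start with:

phase ~ surface + speed_within + speed_mean + species + mass_within + temperature + (1 | animal) + (1 | animal:surface)

Here speed_mean is each animal's average speed in body lengths per second, and speed_within is each run's departure from it. The surface term then answers your question, whether the wave differs at the same speed. The animal:surface term stops repeat runs from inflating that evidence. Add a session random effect if several animals shared sessions.

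- Phase can be treated as linear because it clusters tightly. Take circular means per run, and shift the origin if values straddle the wrap point.
- Mass and species can't be separated with so little overlap. Centring log mass on each species' mean lets species absorb the size differences between them. Say so in the paper. Your surface comparison is within animals, so it survives.
- The four incomplete animals still inform sand versus bark. Refusal could reflect poor grip, though, so refit without them as a sensitivity check and report their species.
- Temperature needs only a linear term over five degrees, but check that it doesn't track surface.

Before fitting, plot phase against speed, coloured by surface. If acrylic speeds barely overlap the others, restrict that comparison to the shared range. If the slopes differ, add a surface by speed interaction and compare at a few shared speeds. Treat any surface by species interaction as exploratory with about seven animals each.

Fit duty factor the same way, and model speed itself without the two speed terms. Report pairwise surface differences with confidence intervals from emmeans, using Kenward-Roger degrees of freedom and Tukey adjustment. Showing them with and without speed adjustment reveals how much slowing explains. For the main figure, plot one point per animal per surface, joined by lines.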